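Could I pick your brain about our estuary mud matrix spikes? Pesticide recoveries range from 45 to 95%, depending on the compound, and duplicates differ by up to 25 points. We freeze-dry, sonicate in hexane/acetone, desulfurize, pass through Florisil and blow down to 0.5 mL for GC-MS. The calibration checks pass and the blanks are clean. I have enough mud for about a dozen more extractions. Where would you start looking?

I'd start with which compounds are low:

- Dieldrin, endosulfan II and endosulfan sulfate suggest Florisil retention, so collect an extra, more polar fraction. Organophosphates can stick there too.
- HCB and HCHs suggest evaporation, so blow down gently and stop at 1 mL.
- Organophosphates or heptachlor suggest copper if you use fine powder. Try acid-activated, well-rinsed 10 to 40 mesh granules, which largely spare them in solvent, and confirm in your mud. Standardize contact time, and keep GPC as the fallback. TBA sulfite can remove endrin aldehyde.

Homogenize the mud, then use eight extractions as duplicates spiked before extraction, desulfurization, Florisil and blowdown. The loss lies where recovery jumps. If it's extraction, try rewetting the mud and sonicating three times. Use one more unspiked, splitting it for background and a spike just before injection to reveal matrix effects. Keep three to confirm the fix.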